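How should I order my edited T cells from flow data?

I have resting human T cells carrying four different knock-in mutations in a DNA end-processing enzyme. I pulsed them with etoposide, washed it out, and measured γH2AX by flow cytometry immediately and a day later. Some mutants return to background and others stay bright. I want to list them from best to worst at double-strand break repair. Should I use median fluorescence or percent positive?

Best answer: Run neutral comets on all four mutants and wild type, especially those that return to background. Both flow statistics measure signaling, which can fade in one genotype while its DNA stays broken, so your dimmest mutant could be your worst.

Rank by mean tail moment at 24 hours minus the matched vehicle value, using at least three independent experiments and scoring dying cells separately. Divide by the corresponding excess at washout to report the fraction remaining. Adding 53BP1 staining would not settle this, because it shares a pathway with γH2AX.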